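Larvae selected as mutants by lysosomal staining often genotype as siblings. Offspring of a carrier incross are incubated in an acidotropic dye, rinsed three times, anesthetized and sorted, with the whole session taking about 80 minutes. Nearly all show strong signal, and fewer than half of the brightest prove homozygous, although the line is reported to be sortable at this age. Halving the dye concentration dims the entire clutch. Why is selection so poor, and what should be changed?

The likeliest cause is a missing washout. Normal larvae also take up the dye, so freshly stained mutants are only slightly brighter, and halving the dye dims everything without improving contrast. Random picking would give 25% homozygotes, so the present sort is enriching only modestly.

In npc1 nulls at 3 dpf, the olfactory placodes stay bright for hours while those of siblings fade. Stain with 1 µM LysoTracker Red for an hour, rinse three times, then leave the larvae in dye-free egg water for about two hours, dark at 28.5 °C. Quick rinses don't replace this wait. Once wild types stained alongside have faded, keep the larvae whose placodes are still bright, which should be about a quarter. Other lines or ages may behave differently, so check which structure the line's protocol scores and pilot the washout.

Sort on that structure alone, ignoring yolk, gut and skin, at high magnification and in a consistent orientation, with illumination low enough that nothing saturates. To keep timing even, stain staggered batches of about 20, transfer them together in a mesh basket, and score each batch within 10 to 15 minutes. Buffer the tricaine to about pH 7, because dye retention depends on pH. Less likely, the larvae are developmentally behind or pigment hides the relevant tissue, so check their stage and whether the protocol calls for PTU or a pigment-free background.

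One clutch should separate these possibilities. Photograph about 48 unselected larvae at fixed settings straight after rinsing and at one, two and three hours, score them blind, and genotype them all alongside known controls. Choose the interval that gives the purest selection while recovering most mutants. If homozygotes fall well short of a quarter, recheck the parents and the genotyping assay. Keep the confirmed images beside the microscope as a reference, and discard ambiguous larvae in future sorts.

Should the genotypes still overlap, sort a day later or genotype live larvae from tail-fin biopsies at 3 dpf.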